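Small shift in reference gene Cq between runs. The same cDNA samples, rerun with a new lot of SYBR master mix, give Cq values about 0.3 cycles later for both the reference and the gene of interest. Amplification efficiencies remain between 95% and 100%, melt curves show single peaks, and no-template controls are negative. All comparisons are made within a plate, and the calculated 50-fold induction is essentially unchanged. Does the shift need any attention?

No, it needs no corrective action. A 0.3-cycle shift is ordinary for a new lot of master mix, since small differences in dye, buffer or passive reference change where the curves cross the threshold. Because both genes move together and comparisons are made within a plate, the shift cancels in the ΔCq, as your unchanged 50-fold induction confirms. Note the lot change in your records and carry on.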